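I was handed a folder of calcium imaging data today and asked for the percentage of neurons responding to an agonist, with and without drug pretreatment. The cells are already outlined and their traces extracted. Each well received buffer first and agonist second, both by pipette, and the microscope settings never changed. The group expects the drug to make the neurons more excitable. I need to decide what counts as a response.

If the drug does raise excitability, can I trust buffer to be blank? Pipetting is a mechanical stimulus, so my control could contain real transients. With roughly a tenth of cells reacting, its mean plus three SDs would approach a full response, and I would discard agonist responders in exactly the sensitized wells.

I still want to follow local noise, so I need a bound. Before comparing anything, I'll pool untreated buffer data and fix C above that noise and below obvious agonist peaks. Taking ΔF as smoothed peak minus preceding baseline, I'll score agonist responses against min(buffer mean + 3 SD, C), using every cell in the well. Cells whose buffer ΔF passes C get their own column, because mechanical sensitivity is a finding too.

Those cells could also inflate my agonist count, so I'll rerun on the buffer-negative subset, selected though it is, and request an antagonist control. This rule isn't widely validated, so I'll also vary C. If noise and signal overlap badly, I can't use it.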